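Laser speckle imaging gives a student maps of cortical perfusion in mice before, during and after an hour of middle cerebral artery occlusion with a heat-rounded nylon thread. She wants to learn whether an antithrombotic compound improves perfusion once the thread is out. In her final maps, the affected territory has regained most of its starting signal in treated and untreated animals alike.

**Do these maps show that the compound fails?** No. Removing a mechanical plug restores most flow by itself, masking benefit on any instrument.

**What should she change?** She should coat the rounded thread with about 5 µg of platelet-activating fibrillar collagen, by repeated dips in a 1 mg/ml suspension followed by air-drying, to promote thrombosis that outlasts removal.

**How will she know it worked?** Untreated mice should stay poorly perfused, perhaps near one-third of baseline. Support for that figure is limited, so she should pilot coated and uncoated threads of equal diameter.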